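One fatty acid on a protein's tip can make its band fade from a western blot. An antiserum raised against a nearby unmodified stretch may fail to bind, possibly because the fat masks its target, so plentiful protein looks scarce.

Fly geneticists meet a similar problem. A standard antibody recognises the germ cell protein Vasa from only one of two related species. Early germ cells in hybrids may display only the other version, and be scored as lost. Both detectors confuse a different form with absence.

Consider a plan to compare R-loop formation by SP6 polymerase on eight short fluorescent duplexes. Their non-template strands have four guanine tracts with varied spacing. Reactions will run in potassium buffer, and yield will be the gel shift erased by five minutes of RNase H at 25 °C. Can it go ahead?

The enzyme, like those antibodies, is trusted to recognise every version. Yet closely spaced tracts can fold into stable four-stranded G-quadruplexes, and with T7 polymerase, R-loops containing them can partly resist mild digestion. Tight spacing could thus falsely appear to suppress R-loops.

For SP6 this is a suspicion, and even existing results are mixed. First follow digestion over time at 25 and 37 °C, beside quadruplex-only DNA. Identify R-loop bands by their loss when ITP plus GMP replaces GTP, and use 7-deaza-GTP plus GMP to distinguish quadruplexes involving RNA. Then total all verified bands in the undigested lane.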